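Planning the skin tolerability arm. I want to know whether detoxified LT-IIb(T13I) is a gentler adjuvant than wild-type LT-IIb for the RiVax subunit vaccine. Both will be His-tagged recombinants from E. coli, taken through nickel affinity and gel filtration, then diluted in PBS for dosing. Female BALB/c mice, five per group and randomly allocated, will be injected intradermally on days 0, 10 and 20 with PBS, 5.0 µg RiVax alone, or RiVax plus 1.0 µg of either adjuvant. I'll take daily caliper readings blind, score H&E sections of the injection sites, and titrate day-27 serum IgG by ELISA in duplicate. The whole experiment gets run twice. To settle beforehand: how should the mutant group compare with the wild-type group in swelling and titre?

Let's trace what enters the skin besides the proteins. Gel filtration should remove imidazole and free nickel, and both adjuvants share the His tag and PBS, so none of these should separate the groups.

Endotoxin deserves more thought, because it can survive both columns and could cause swelling and raise titres. However, we inject only 1 µg of adjuvant. Even 0.1% contamination by mass delivers 1 ng, which should do little in mouse skin beside an active enterotoxin. We would probably need tens to hundreds of nanograms to obscure the comparison, and similarly purified preparations are unlikely to differ enough to reverse it. An endotoxin assay on each lot will check this, which matters most for attributing the mutant's antibody boost to the protein.

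The T13I substitution weakens binding to ganglioside receptors, greatly reducing the toxic activity that drives oedema while leaving substantial adjuvant activity.

We should therefore expect much less swelling with the mutant, resolving sooner and with less cellular infiltration, closer to RiVax alone. Its day-27 IgG should be well above RiVax alone and broadly comparable to wild type, perhaps somewhat lower. That would support a gentler, effective adjuvant, although groups this small cannot establish that the titres are equivalent.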